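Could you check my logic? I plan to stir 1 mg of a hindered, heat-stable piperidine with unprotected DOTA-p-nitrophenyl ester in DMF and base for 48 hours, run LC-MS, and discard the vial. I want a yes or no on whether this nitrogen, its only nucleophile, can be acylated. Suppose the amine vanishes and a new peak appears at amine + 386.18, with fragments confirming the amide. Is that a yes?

You are judging a reaction by just one form of its product. If other forms coexist, that peak understates how much was made, which misleads anyone who needs an amount.

With this reagent, some conjugate can carry one to three extra p-nitrophenyl groups on the chelator. Someone purifying it would lose that share unless they first stirred the mixture at 70 °C for about 3 hours to convert it into product.

Your vial may well contain those adducts, but you are asking only whether the bond can form. Additional conjugate in other peaks cannot undo the amide you have identified, and you are collecting nothing. Run the LC-MS at 48 hours as planned, without heating, and take that result as a yes.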